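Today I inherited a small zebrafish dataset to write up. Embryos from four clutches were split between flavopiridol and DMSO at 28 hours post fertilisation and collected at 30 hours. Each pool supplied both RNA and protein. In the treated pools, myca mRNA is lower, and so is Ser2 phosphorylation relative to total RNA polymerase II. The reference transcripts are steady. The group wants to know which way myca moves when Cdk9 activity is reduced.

Can I take these treated embryos as having low kinase activity? That assumption becomes unsafe over days of flavopiridol, even with daily changes. Larvae can regain Ser2 phosphorylation by four days of age, with more Cdk9 protein and gata4 swinging from below control to above it. Under other CDK inhibitors, a transcript in human cancer cells can even return within a day while phosphorylation is still down. With a late harvest, I would therefore want RNA and phospho-Ser2 from the opening hours as well as the endpoint.

Here, though, exposure ran from 28 to 30 hours. This already is the early sample, and the blot shows inhibition in the very pools that gave the RNA. There is no late change to explain, so I need no extra time course.

I will do the ordinary analysis, normalising myca to the references, comparing treated with DMSO within each clutch, and reporting the fold change with its confidence interval. I will write that myca falls during acute inhibition, consistent with Cdk9 supporting its expression. As usual, I will note that flavopiridol also affects other kinases.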